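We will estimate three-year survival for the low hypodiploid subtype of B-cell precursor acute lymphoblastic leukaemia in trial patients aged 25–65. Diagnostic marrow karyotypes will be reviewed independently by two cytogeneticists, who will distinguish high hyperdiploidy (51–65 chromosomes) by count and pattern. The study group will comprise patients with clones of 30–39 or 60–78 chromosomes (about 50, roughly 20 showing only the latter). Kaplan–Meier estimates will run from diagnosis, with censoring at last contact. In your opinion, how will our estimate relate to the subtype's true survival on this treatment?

Let's draw two boxes: about 30 patients with a visible clone of 30–39 chromosomes, and about 20 with only 60–78. Do they have the same disease? Low hypodiploid cells often double their genome, and the doubled clone can be all we see in culture. It retains the loss of heterozygosity, the usual TP53 alteration and the poor prognosis, so including the second box makes sense.

Our main worry is the overlap at 60–65 chromosomes, where high hyperdiploidy, which does better, could slip in. Pattern helps us here: a doubled clone tends to have two or four copies of each chromosome, with 3, 7 and 17 among the least represented, whereas high hyperdiploidy mainly shows characteristic trisomies. High hyperdiploid counts also cluster in the fifties, and that subtype is much less dominant in adults than in children.

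Let's size the error with rough figures. If true survival is 25% and three intruders have 55% survival, our estimate rises by about two points. To gain ten points, we would need about 17 intruders, nearly the whole second box, which is implausible after pattern review. Conversely, we may miss a few doubled clones that have drifted below 60, but that biases us only if their survival differs.

So we should expect our estimate to be close to the subtype's true survival on this treatment, probably poor. Any upward bias should be small beside a 95% interval of roughly 12 points either way. SNP arrays could settle ambiguous karyotypes, but we can proceed as planned.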